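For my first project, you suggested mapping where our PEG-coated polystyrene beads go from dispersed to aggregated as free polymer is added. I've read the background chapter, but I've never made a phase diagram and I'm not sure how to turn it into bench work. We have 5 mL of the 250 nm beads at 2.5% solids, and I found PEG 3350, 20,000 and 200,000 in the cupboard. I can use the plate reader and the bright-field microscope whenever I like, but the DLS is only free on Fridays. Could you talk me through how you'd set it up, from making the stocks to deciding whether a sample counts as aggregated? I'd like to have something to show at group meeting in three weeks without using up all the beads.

I'd run a coarse plate screen, then refine the boundary.

1. Make 40% w/v PEG 3350, 20% PEG 20,000 and 2% PEG 200,000 in one buffer, rolling overnight. Keep salt constant. The 3350 may need around 10% final, since its short-ranged attraction barely reaches past the coating.
2. In week one, prepare eight twofold dilutions of each, plus polymer-free controls. Mix 50 µL with 50 µL of 0.2% beads. Duplicates use about 0.25 mL of bead stock.
3. Seal, then image and read at 600 nm after 1 and 24 hours. Score persistent clusters or sediment absent from controls as aggregated, with turbidity as support. Recheck weekly, as long chains can cluster beads slowly without settling them.
4. In week two, take finer steps across each transition. Check borderline samples on Friday's DLS, correcting for viscosity.
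5. In week three, repeat and plot concentration against molecular weight, marking dispersed and aggregated points.

Dilute an aggregated sample too, since depletion clusters should redisperse.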